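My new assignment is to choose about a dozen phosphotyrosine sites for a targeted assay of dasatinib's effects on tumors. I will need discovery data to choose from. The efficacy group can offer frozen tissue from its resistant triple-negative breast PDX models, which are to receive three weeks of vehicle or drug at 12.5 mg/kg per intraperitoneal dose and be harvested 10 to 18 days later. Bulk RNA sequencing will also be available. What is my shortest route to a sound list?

The natural first move would be to dose fresh mice, on the grounds that such a short-lived drug leaves nothing to see after ten days. That would cost me months and waste good tissue. In these models, phosphorylation of Src family kinases, their substrates, ephrin receptors and DDR1 stays below vehicle levels one to three weeks after treatment stops. I can't take a shortcut through the RNA either, since no responsive gene is common to all the models.

I'll ask for three to five tumors per arm per model, with sizes and harvest dates. I'll use isobaric labeling, phosphotyrosine antibody capture and metal affinity, then correct loading with the supernatant channel medians. Each site gets a log2(intensity / mean vehicle intensity) within its model and a Benjamini–Hochberg-adjusted test against vehicle.

I mustn't present the assay as a measure of growth control, because regrowing tumors show the decrease too. I'll request the efficacy tissue today and choose my dozen from the target and substrate sites that fall most consistently across models.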